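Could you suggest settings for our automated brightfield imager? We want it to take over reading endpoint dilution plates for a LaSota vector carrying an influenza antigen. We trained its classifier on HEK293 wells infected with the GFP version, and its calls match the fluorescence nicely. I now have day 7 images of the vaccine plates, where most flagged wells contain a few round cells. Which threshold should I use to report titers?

Change the cells before tuning the threshold. A camera needs visible damage just as a person does. HEK293 can look adequate with GFP virus yet barely change with a vaccine, so missed wells lower the titer. DF-1 may show nothing. Use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, and image on days 4 and 7. Retrain on aggregates and monolayer disruption from the actual vaccine, using trypsin-matched mocks as negatives. Evidence across constructs is thin, so confirm the choice by titrating one stock on both lines.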